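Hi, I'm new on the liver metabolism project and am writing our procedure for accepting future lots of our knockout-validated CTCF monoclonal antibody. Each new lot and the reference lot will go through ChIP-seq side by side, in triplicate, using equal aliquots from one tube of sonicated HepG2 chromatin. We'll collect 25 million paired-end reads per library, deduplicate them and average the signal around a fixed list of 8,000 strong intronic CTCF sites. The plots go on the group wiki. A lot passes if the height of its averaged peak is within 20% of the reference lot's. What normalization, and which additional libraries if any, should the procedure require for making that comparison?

I need the peak height to fall when an antibody lot is worse. Scaling to library size makes that height reflect the share of fragments coming from the chosen sites, so what I'm taking for granted is that poorer performance changes that share.

Could a bad lot keep it constant? If it recovered half as much of everything, sequencing to equal depth would hide the loss, which is the best argument for a spike-in. But much of a ChIP library is background carried by beads and tubes, and that does not fall in step with specific binding. Even if 30% of reference fragments were specific, halving their recovery against constant background would lower the normalized peak to about 59% of the reference, a clear failure. A lot that added nonspecific DNA would also dilute the peak. A perfectly proportional loss would preserve enrichment, which is what this criterion is meant to judge.

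Next I wonder about input, given HepG2's uneven copy number and the way open chromatin shears. Both lots see the same tube of chromatin at the same 8,000 positions, so those biases are shared. Dividing both by one input would add noise without separating the lots. IgG would say little about either antibody's own background, and intronic location introduces nothing that differs between aliquots.

Strong sites might understate a small affinity loss, but this is the same validated clone, and the side-by-side triplicates compare lots under working conditions. Paired-end deduplication should barely compress peaks in reasonably complex libraries at this depth.

I would require scaling each library to fragments per million mapped, deduplicated fragments genome-wide, with no additional input, IgG or spike-in libraries. Average the three normalized peak heights for each lot, and pass the new lot at 0.80 to 1.20 times the reference. I'm confident that is sufficient for this acceptance test.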